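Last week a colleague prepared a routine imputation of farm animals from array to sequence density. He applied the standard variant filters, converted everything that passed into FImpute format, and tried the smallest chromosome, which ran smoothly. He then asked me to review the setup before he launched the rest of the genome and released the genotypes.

Plot sequence variants and array markers per megabase along every chromosome before launching. Measured against each chromosome's median, a trough in markers is suspect, especially beneath a spike in variants. The array struggles to resolve haplotypes there, and FImpute may abandon that chromosome altogether. Neither standard filtering nor one successful chromosome rules this out.

The pattern is only a warning, so omit a block when it prevents completion, updating both genotype files, the map and its numbering. In the release, identify omissions as untested and annotate the surviving suspects, whose genotypes may still be wrong.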